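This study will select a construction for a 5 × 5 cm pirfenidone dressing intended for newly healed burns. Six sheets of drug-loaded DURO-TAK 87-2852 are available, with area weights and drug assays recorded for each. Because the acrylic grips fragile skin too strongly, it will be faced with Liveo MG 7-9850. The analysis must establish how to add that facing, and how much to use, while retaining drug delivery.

Candidates will be made by spreading uncured silicone on the matrix and curing it there. Laminating a precured film would spare the drug some heat, but the weak bond can leave silicone on the skin.

Only uniform sheets with residual solvent below 1% will qualify, because wet or uneven matrix can compromise curing. Silicone will be mixed 1:1, degassed, coated within 30 minutes at targets of 15 and 20 mg/cm², and held at 80 °C for 20 minutes.

Actual coat weight will be calculated from punched discs as (coated mass − uncoated mass) / area. Sheets near or below 10 mg/cm² will be remade, since such coats are unreliable.

The primary endpoint will be removal from a test surface without smearing or transfer. Any failure will prompt a review of drying, thickness and cure. A laminated control will be included because the evidence against that route is only qualitative.

Passing candidates will undergo content and release assays. Thickness is expected to affect pirfenidone release little, but support is thin, so replicate profiles will be compared. Clinical use will require validated sterilization and safety testing.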